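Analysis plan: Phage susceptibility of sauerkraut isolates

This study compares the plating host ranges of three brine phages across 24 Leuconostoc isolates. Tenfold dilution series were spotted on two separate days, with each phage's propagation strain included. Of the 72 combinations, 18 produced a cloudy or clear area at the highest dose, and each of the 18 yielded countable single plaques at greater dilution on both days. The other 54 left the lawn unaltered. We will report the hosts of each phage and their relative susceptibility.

We will classify the 18 plaque-forming combinations as productive infections and calculate efficiency of plating as test-isolate titre divided by same-day propagation-strain titre. The remaining 54 will be reported as having no effect on agar. Cloudy areas call for a liquid-culture test of titre increase when dilution reveals no plaques, because replication is then neither shown nor excluded. In this dataset every affected lawn also yielded single plaques, which establish replication. Host assignments will therefore rest on the plate counts, with no additional assay.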